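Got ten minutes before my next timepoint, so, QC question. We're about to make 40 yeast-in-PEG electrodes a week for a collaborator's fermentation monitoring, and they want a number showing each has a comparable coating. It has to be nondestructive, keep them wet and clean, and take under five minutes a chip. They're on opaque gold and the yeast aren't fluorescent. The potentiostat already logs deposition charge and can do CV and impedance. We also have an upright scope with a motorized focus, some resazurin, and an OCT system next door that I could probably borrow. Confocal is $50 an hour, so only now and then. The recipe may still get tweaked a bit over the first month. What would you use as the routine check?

I'd use wet thickness by OCT. It needs no labels or contact, works over gold, and stays meaningful when the recipe changes. Scan each chip under sterile buffer at three fixed positions, divide optical thickness by about 1.34, and report the mean and spread. Tilt the chip slightly to reduce glare, and check a few against confocal initially.

Log charge too, though it can look normal when gel has detached. Compare it only within one recipe, since with less mediator the same charge can give much less gel, probably because live cells consume some of the oxidized mediator. Once the recipe settles, set limits from 20 to 30 good chips.

If OCT is hard to borrow weekly, focus on the gold and then the topmost yeast with your upright, correcting for refraction if using a dry objective. Thickness won't show viability, so run resazurin on two spare chips per batch.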